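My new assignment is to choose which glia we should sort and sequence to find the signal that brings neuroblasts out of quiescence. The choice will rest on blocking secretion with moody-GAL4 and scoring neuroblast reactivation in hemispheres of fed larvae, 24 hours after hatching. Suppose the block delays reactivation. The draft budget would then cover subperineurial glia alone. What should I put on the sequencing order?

First I must count which glia our stock labels under the assay conditions. In fed, day-old hemispheres, moody-GAL4 marks most subperineurial glia plus nearly half the neuropil glia, so sequencing only the former risks missing the source.

I will cross in histone-RFP, stain for Repo, classify every glial nucleus in about ten hemispheres by position with RFP hidden, and then tally labeling per subtype. That identifies candidates without choosing among them. Every substantially labeled population goes on the order as a separate sample, so I will budget for two.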